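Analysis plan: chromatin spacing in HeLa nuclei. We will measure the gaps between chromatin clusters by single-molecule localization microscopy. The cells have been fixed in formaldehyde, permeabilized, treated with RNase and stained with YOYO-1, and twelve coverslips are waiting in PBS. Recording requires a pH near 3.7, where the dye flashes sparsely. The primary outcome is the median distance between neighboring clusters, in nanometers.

We will lower the pH over hours, on the sample. Direct transfer to acid can remove roughly 40% of a fixed nucleus's volume within ten minutes, even in nearly salt-free water, shortening the distances we want. Slow acidification distorts much less and gives better localizations. Each coverslip will therefore be sealed in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, then recorded after three to five hours, when a parallel preparation nears pH 3.7. Because the shrinkage estimate rests on limited evidence, we will compare confocal volumes before and afterward.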